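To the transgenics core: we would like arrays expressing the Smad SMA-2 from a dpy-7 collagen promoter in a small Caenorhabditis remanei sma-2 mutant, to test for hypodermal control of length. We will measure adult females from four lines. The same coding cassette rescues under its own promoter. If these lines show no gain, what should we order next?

You needn't suspect the coding sequence, since it already rescues.

Your order does tie a growth regulator to another process's clock, and a protein can reach the proper cells yet miss the hours when it's wanted. Molt-linked transcription may explain why collagen promoters can fail to rescue sma-3 in C. elegans. That cause is unconfirmed, labs disagree on the failure itself, and your species and Smad differ. We would nevertheless suspect a false negative before abandoning the hypodermis.

Order an elt-3-driven version next, with a reporter to confirm where it is expressed in remanei. Compare it with your dpy-7 and native-promoter lines to learn whether the driver matters. Also order pharyngeal sma-2 lines, using myo-2 and ideally a marginal-cell promoter, with and without the original construct. If adding it lengthens mature females further, the hypodermis probably contributes despite the failure alone.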